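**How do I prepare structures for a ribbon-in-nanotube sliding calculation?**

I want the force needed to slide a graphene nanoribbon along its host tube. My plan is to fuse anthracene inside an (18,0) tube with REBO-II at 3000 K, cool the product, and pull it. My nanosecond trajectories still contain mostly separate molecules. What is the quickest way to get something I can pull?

Weaken the C–H bonds modestly. Hydrogen blocks fusion but also caps ribbon edges, so stripping it could leave you measuring a cage's friction.

Increase the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹ (a 3.8 eV bond), and let freed hydrogen reattach. The window is narrow, so test 1.50–1.57 in 0.01 increments. Before pulling, require many hexagons, guest atoms averaging about 0.7 Å from their best-fit plane, and roughly 0.3 bound hydrogens per guest carbon. Go higher for hydrogen-rich fragments and lower for bare curls. Try several packings, as their influence is untested.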